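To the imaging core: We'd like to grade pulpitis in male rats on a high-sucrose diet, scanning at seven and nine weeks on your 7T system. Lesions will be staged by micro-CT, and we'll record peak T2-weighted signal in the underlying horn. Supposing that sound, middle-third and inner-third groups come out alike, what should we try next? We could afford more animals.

Reply: Before ordering rats, consider that you are summarizing a whole tissue by its highest value. Where healthy tissue already supplies a high value, disease can occupy more and more territory while that number barely moves.

Here the high value comes from the horn, which is bright in nearly all sound young rat molars, possibly in response to cusp wear. Matching peaks could therefore lead you to dismiss inflammation that is really advancing. In these teeth it shows as a wider bright area with no detectable gain in peak, and at exposure, where it is worst, as a focal dark zone.

We would reread the scans first. Map the horns in sound teeth at each age, then follow each carious pulp through adjacent slices. Report brightness limited to the horn as indistinguishable from normal, and extension through the coronal pulp as suggesting spread. For a number, try the fraction of coronal pulp above a masseter-normalized threshold set from controls. This is unvalidated, so check that held-out sound teeth stay negative and compare with histology, which your middle-third group will need regardless.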